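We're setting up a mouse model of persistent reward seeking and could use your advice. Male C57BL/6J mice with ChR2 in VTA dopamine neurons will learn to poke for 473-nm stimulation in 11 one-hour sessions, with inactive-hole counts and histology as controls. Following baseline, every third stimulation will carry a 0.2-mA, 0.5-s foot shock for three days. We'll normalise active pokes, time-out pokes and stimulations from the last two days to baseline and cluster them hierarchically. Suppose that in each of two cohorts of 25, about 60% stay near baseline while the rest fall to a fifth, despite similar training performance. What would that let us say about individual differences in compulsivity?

Continuing to poke under punishment reflects both what the shock costs a mouse and what the stimulation is worth, so I'd consider each side.

A fixed shock could hurt some animals less. To explain your split, though, about 60% would have to find it negligible while the rest found it bad enough to give up four fifths of their rewards. A 0.2-mA shock is mild but above the usual detection threshold, and these are mice of one sex and one inbred strain on the same apparatus. Modest variation in sensitivity is likely and might tip borderline animals, but it is an unlikely main cause of so wide a separation. Recording flinch and vocalisation thresholds afterwards would check this cheaply.

On the reward side, better expression or fibre placement could make stimulation more valuable in the persistent mice. Similar training performance argues against a gross difference, although rates can plateau when there is a time-out. Your histology covers the main concern: if placement and expression overlap between groups, a technical explanation becomes unlikely.

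Hierarchical clustering also returns groups from any data, and your three measures are related. However, staying near baseline versus falling to a fifth is a large difference, and seeing it in similar proportions twice is persuasive. Plotting the individual values will show whether there is a real gap or a continuum.

You could reasonably conclude that these mice differ markedly and reproducibly in punishment-resistant self-stimulation, the usual operational measure of compulsivity, and that acquisition performance does not account for the difference. About 60% persevere under these conditions, which gives you a sound model for comparing the two groups. That proportion belongs to this shock and stimulation setting, and the experiment leaves open whether the difference existed beforehand, developed during training or extends to other rewards.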